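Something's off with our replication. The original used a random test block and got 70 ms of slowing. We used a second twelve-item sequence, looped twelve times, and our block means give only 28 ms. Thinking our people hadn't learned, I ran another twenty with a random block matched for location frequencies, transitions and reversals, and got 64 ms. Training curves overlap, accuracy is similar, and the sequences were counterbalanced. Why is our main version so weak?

Most likely your participants are adapting to the second sequence during the test. Predictions can shift within two or three loops, so twelve give them time to speed up, shrinking the block mean, whereas a random block stays unpredictable. Your 64 ms suggests the training worked.

- Plot the cost cycle by cycle in both versions. If it starts near 64 ms and fades only in the looped version, that's your explanation. Score initial cost as the median of the first two cycles, skipping the first two trials, minus the end of training. If your baseline includes a return block, omit its first three cycles, since readjustment can inflate it.
- If it's small from the outset, count the triplets your sequences share. Overlap lets training carry over, and counterbalancing won't remove that. Rescore using only unshared triplets, and choose a pair with minimal overlap in future.

Use the matched random block from here on, since it also follows the original. Report both versions, with the early-cycle analysis labelled exploratory.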